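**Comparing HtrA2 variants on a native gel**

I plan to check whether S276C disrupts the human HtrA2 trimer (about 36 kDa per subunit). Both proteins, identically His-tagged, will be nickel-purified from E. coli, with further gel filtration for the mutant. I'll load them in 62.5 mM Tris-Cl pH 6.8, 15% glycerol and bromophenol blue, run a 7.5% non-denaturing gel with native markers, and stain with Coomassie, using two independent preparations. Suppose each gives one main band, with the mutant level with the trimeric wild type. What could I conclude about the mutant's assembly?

Migration in a native gel depends on charge as well as size and shape, so the first question is whether a dissociated mutant could happen to run level with the wild-type trimer.

That would take a large change in charge. A 36 kDa monomer has about the same charge per unit mass as its 108 kDa trimer, but is held back much less by a 7.5% gel, so it should run well ahead. To sit at the trimer position, it would have to lose a substantial share of its net negative charge. Your proteins have the same tag and differ by one serine-to-cysteine substitution, which is essentially neutral. The new thiol could partly ionise in an alkaline gel, but that would add at most one negative charge per subunit and move a monomer slightly further ahead. Charge therefore offers no plausible way for a monomer to pass as a trimer here.

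This also makes the wild type your best size reference. The native markers differ from HtrA2 in charge and shape and give only an approximate mass, whereas the trimeric wild type is an almost perfectly matched standard. If the mutation broke up the assembly, you would expect a faster band, or a smear running ahead of the trimer if the subunits separated during the run. One main band at the wild-type position, reproduced in two independent preparations, is what an intact assembly should give.

You could conclude that purified S276C HtrA2 is predominantly trimeric, like the wild type, and that the substitution does not detectably disrupt trimer formation under these conditions.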